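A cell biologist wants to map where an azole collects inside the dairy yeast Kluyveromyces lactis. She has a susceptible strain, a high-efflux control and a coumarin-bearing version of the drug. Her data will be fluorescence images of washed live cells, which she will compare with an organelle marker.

Images show probe that entered minus probe exported or washed away. Rhodamine-style starvation reduces export but cannot ensure accumulation, which for coumarin azoles apparently requires growth. Therefore, start with growing cells in YPAD and 1 µM probe for two hours, then wash in PBS. Entry can itself rise with exposure, probably because the drug damages membranes, so run a time course and image before any sharp climb. This reasoning comes from limited Candida albicans evidence, so first check both strains in YPAD, PBS, and PBS with 2% glucose.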